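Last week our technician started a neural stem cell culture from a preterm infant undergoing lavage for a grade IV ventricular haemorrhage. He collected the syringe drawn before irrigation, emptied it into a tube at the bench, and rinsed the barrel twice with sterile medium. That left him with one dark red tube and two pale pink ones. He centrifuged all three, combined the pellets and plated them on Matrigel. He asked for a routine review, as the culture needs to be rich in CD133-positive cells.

His pooling was correct. Pale washes deserve separate flasks when they have passed through the infant's ventricles, because surgical lavage grows into cultures much poorer in CD133-positive cells than the initial fluid does. These washes came from the barrel of the pre-irrigation syringe. Every cell in them therefore belonged to the first draw, and rinsing simply recovered what had stuck to the plastic. He should carry on with the combined culture, reseed at 12,000 cells/cm² when passaging, and run the normal CD133 flow cytometry check at passage 3.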